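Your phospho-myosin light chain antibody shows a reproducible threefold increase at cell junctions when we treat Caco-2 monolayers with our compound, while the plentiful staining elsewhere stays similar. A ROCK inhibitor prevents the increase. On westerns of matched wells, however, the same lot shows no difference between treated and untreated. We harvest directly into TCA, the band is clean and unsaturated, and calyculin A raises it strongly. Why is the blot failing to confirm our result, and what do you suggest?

Most likely both results are right. The blot averages over the whole cell, and junctions hold only a small share of the phospho-myosin light chain. If that share is 5%, tripling it raises the total by just 10%, which is within western variability. Calyculin acts throughout the cell, so it shows that the blot detects large global changes. With your TCA harvest and unsaturated band, further blot optimization is unlikely to help.

You can check this in your existing images. Using background-subtracted sum projections through the full cell height, measure integrated intensity within a junctional mask and over the whole field. If the total rises by less than about 20%, a flat blot is unsurprising.

The second possibility is that already phosphorylated myosin moves to junctions, leaving the total unchanged. ROCK inhibition could prevent that too. Co-stain for total light chain or myosin IIA heavy chain. A higher phospho-to-total ratio at junctions supports increased local phosphorylation, while a parallel rise in both suggests recruitment.

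Less likely, the antibody recognizes another ROCK-dependent phosphoprotein in fixed cells. Reproducing the pattern with an independent antibody would make that improbable. One against the Thr18/Ser19 diphosphorylated form is also worth trying, since this form often has a lower baseline and tracks ROCK activity closely.

For the next experiment, we suggest making imaging your primary measurement. Run vehicle, compound, ROCK inhibitor (for example, 10 µM Y-27632 for thirty minutes beforehand) and the combination on equally mature monolayers. Draw masks from ZO-1 or E-cadherin so that the phospho signal does not bias selection, keep acquisition settings fixed, and analyze at least three independent cultures.

For independent confirmation, vinculin recruitment to junctions is a convenient indicator of increased tension, while recoil after laser ablation is more direct if you have access. We would avoid fractionation, because the phosphate is easily lost during handling. Keep the blot in your figure, as it supports a localized effect.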